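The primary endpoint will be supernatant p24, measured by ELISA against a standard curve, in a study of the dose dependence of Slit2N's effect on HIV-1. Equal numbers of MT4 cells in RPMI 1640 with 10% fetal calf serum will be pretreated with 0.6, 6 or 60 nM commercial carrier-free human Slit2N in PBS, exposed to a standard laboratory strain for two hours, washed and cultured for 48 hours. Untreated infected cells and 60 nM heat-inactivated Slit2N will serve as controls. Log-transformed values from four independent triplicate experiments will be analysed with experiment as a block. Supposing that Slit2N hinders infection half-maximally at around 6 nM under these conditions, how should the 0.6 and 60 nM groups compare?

I start with the spacing: 0.6 and 60 nM lie tenfold below and above the supposed midpoint. A simple saturating curve gives about 9% and 91% of maximal inhibition, respectively.

Could lower p24 just mean fewer cells? Equal seeding would not cancel a difference arising during culture, and heat-inactivated protein would not control for toxicity that is itself heat-sensitive. But mimicking a roughly tenfold fall would take extensive killing. Even complete growth arrest for 48 hours would leave only roughly three- to fourfold fewer cells. Slit2N is a signalling ligand associated mainly with migration and the cytoskeleton, and I see no reason to expect such damage at nanomolar concentrations, especially with exposure ending at the wash. A viable count of uninfected cells given 60 nM would document this cheaply.

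What else differs from the untreated cells? There is no carrier protein, a little PBS should be immaterial, and heat-stable contaminants are covered by the inactivated control. Residual inoculum p24 would add a common floor that compresses the ratio, but after washing it should be small beside 48 hours of production in highly permissive MT4 cells.

I therefore expect clearly less p24 at 60 nM than at 0.6 nM. If inhibition can approach completion and the slope is near one, 0.6 nM should give roughly 90% of untreated p24, possibly indistinguishable from control, and 60 nM roughly 10%. That is about a tenfold difference, or one log10 unit, with a smaller gap if the curve is shallower or plateaus early.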